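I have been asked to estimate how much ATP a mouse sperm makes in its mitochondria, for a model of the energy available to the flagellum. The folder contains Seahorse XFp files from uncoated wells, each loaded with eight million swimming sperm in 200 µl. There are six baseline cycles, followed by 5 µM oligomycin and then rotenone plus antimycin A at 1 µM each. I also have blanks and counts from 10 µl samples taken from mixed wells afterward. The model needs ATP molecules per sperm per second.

I must first get the denominator right: sperm measured = post-run sperm per µl × 2 µl. The probe reads a temporary chamber of that volume, and swimmers outside it do not contribute. At the nominal 40,000 sperm per µl, that means 80,000 cells. Dividing by eight million would shrink the ATP supply about 100-fold and could make the model dismiss mitochondria entirely.

My remaining work goes in this order.

1. I will inspect raw oxygen in every well. The density alone is no reason to reject the data, since mixing and waiting normally replace what each reading consumes. Incomplete recovery would call for a repeat with longer mixing or fewer cells.
2. I will correct for the blanks, discard the two unsettled opening cycles, and average cycles three to six. Basal rates should last roughly 50 minutes, so I need to check for drift, particularly before trusting the later drug readings.
3. I will subtract the rate after rotenone and antimycin A from baseline to obtain mitochondrial respiration.
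4. I will subtract the oligomycin rate from the original baseline to estimate ATP-linked respiration. I expect around 70% of the mitochondrial rate, although that ratio cannot validate my denominator, which cancels out.
5. I will divide each ATP-linked rate, in pmol O₂ per minute, by that well's chamber count.
6. I will multiply by two oxygen atoms per molecule and an assumed P/O ratio of about 2.5. Multiplying the result by 6.022 × 10¹¹ molecules per pmol and dividing by 60 gives ATP molecules per sperm per second.

My report will state the P/O assumption and that glycolytic ATP is excluded. The estimate also assumes even dispersion, because settling would put extra sperm in the chamber and overstate the supply. I will ask for a similarly loaded well to be checked under the microscope.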